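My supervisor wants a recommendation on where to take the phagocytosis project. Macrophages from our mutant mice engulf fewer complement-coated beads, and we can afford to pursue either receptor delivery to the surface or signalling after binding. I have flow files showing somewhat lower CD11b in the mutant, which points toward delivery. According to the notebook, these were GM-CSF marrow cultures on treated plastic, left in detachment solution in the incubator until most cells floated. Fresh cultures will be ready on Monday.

The case for delivery rests on CD11b brightness reflecting what was on the cells in the dish. I need to find out what that solution was, because even Accutase can reduce the staining when used warm. Mutant cells that held on longer, or were more susceptible, could look short of receptor for that reason alone. The existing files cannot separate these explanations.

On Monday I will rinse both genotypes with calcium- and magnesium-free PBS and allow exactly ten minutes of Accutase, entirely at room temperature. Detached cells go into cold medium with 10% serum. I will gently scrape the holdouts into cold PBS and pool them, without any further digestion.

Sister dishes will get EDTA on ice for 15 minutes and then scraping, since the evidence is too sparse to predict the loss with our antibody. For each genotype I will compute Accutase intensity over EDTA intensity in matched live gates, and compare viability and subsets. If either ratio drops below one beyond replicate spread, I will digest less or use EDTA.

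A deficit that persists with both harvests would justify studying delivery. If it disappears, signalling becomes the better lead. My recommendation waits until then.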